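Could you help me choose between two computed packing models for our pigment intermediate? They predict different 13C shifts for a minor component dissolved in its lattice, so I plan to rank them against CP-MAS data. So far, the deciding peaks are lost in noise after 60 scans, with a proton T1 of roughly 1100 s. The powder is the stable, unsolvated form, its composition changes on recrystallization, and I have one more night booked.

First, dry-mill a portion with 1.6 mol% anhydrous CuCl2 in a ball mill for half an hour at 30 Hz. This paramagnetic additive can cut a T1 like yours to about a second while leaving the packing intact. Your night could then yield tens of thousands of scans, whereas another untreated run would leave you ranking models against noise. The recipe is not widely tested, so confirm that the powder diffraction peaks are unmoved, with no new phase or halo. Then measure T1 again, acquire at 1.3 × T1 and compare shifts.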